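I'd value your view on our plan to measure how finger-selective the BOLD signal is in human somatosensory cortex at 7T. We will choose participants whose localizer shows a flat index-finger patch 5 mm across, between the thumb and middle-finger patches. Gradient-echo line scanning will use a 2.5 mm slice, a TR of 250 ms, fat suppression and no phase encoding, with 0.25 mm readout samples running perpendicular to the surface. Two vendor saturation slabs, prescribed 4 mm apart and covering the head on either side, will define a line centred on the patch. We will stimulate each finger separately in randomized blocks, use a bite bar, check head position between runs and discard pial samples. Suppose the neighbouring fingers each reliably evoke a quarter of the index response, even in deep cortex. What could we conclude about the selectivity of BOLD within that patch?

Gradient-echo BOLD can spread through draining veins, so a response to neighbouring fingers is plausible. Discarding pial samples and finding it in deep cortex makes large surface veins a less likely explanation. The bite bar and position checks limit motion, and randomized blocks keep drift from consistently favouring one finger. But all of this speaks to selectivity within the patch only if the signal comes from within it.

With no phase encoding, each sample sums everything left unsaturated across the slice at that readout position. Your 0.25 mm resolution applies only along the line, whose width is set by the saturation slabs. A 4 mm gap in a 5 mm patch leaves just 0.5 mm on each side. Are the slab edges that sharp? For a given pulse, the transition width grows in proportion to slab thickness, because a thicker slab uses a weaker gradient. Yours must be many centimetres thick to cover the head. If a 70 mm slab had a transition of even a tenth of its thickness, each edge would stretch over 7 mm. That hardly matters when suppressing distant tissue, but it exceeds your entire gap. Uneven transmit fields at 7T can leave further signal unsuppressed.

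The real line is therefore likely to have shoulders reaching into the thumb and middle-finger patches. Suppose two thirds of the signal from these three patches came from the index patch and one sixth from each neighbour. With equally strong, perfectly selective responses, each neighbouring finger would then evoke exactly a quarter of the index response. This mixing would repeat reliably and persist in deep cortex, since on flat cortex the neighbours' deep layers fall into the same readout samples.

You could conclude that the sampled tissue prefers the index finger, but not that the patch itself responds to its neighbours. I expect some mixing, though I cannot say how much. Before interpreting the quarter, image the actual line profile in each participant, with phase encoding on and the same slabs and TR.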